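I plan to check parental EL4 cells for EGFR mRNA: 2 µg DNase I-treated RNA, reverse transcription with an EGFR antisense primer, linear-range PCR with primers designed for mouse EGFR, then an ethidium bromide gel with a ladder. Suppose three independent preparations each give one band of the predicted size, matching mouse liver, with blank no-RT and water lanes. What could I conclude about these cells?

The first thing to consider is whether something other than EGFR RNA could give that band. Genomic DNA or carried-over PCR product would amplify without reverse transcriptase, so your blank no-RT and water lanes argue strongly against both. Stray liver RNA would escape the no-RT control, but it would have to enter all three independent preparations, which is unlikely if you handle the liver separately.

A second concern is that size does not prove identity. A gene-specific primer can misprime at reverse transcription temperatures, and EGFR has relatives in the ErbB family. However, the wrong cDNA would also have to accept both PCR primers and yield a single product of the same length as the liver band. With primers checked against the mouse transcriptome, that is a small risk, and sequencing one band would settle it. Sequencing is worthwhile here because EL4 is a T-cell lymphoma line in which you would expect little or no EGFR.

The remaining issue is abundance. Starting from 2 µg of RNA with targeted priming, you can detect a rare transcript, or one confined to a small fraction of the cells. Staying in the linear range makes band intensity informative, but comparing it with liver would still require matched inputs and cycle numbers and a reference for normalisation. This limits what you can say about the level without undermining the detection.

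You could conclude that your parental EL4 cultures contain detectable EGFR mRNA, or strictly, a transcript spanning the amplified region. You would not yet have shown that it is full length, that every cell expresses it, or that the cells make a functional receptor. If you intend to use them as an EGFR-negative control, test surface protein with an antibody that recognises mouse EGFR, since a positive RT-PCR is compatible with negligible receptor.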